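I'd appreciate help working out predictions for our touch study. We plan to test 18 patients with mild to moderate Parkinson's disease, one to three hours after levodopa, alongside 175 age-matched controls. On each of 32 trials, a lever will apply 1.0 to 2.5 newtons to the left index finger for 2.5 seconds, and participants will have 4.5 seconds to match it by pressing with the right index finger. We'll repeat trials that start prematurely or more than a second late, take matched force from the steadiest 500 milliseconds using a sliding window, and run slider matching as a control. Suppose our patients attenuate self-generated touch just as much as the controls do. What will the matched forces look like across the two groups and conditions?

I start from what attenuation does to a match. A self-generated press feels weaker than the same force applied externally, so participants press harder than the target to make the two feel equal. With the slider, the link between action and touch is indirect, and most of that overshoot disappears. Equal attenuation should give equal overshoot unless something about the disease changes the measurement.

I wonder first about slowness. Patients may reach a plateau later, so their steadiest 500 milliseconds could fall later in the trial. For that to create a group difference, they would have to be still ramping up at the end, or the held force would have to drift substantially with time. They have mild to moderate disease, are medicated, and must start within a second, leaving at least 3.5 seconds to reach a small force. The sliding window also finds each person's plateau, so a later window should still capture the intended match. I'd expect any timing bias to be small beside the overshoot.

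Then I consider tremor or dyskinesia. Either could make the traces less steady, but an oscillation at around 5 Hz largely averages out over half a second. It would need to shift the mean force consistently to alter the comparison, and extra scatter is much more likely.

So I expect both groups to overshoot in direct matching by a similar amount, perhaps roughly 0.5 to 1 N, with matched force rising across the 1.0 to 2.5 N targets. Slider matches should lie much closer to the targets in both groups. That gives a clear effect of condition, with little or no group difference or group by condition interaction. The mean for the 18 patients will be less precise, so I'd report the confidence interval for the group difference in direct minus slider force.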